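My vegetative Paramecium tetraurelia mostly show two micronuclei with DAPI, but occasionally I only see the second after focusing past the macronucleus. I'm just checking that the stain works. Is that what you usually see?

Yes, that's normal, and your stain is working. Vegetative P. tetraurelia typically has two micronuclei, each only about 3 micrometres across. They sit close to the much larger, brighter macronucleus, so one often lies above or below it or gets lost in its glare.

Just keep focusing through the whole cell when you count. If you want both in one picture, take a short z-stack at roughly 0.5 to 1 micrometre steps, with the exposure low enough that the macronucleus doesn't saturate.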